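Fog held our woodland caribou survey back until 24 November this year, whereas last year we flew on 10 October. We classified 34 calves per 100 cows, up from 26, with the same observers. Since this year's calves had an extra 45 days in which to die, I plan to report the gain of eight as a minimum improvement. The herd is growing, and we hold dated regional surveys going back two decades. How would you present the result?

Drop the word "minimum" and adjust for date before claiming any gain. Observed ratios can rise while calves die, perhaps because mothers are slow to join conspicuous groups. In a growing herd, 45 days could plausibly supply your whole difference.

Regress historical ratios from growth periods on day of year and year, with a random herd intercept. With daily slope b, your gain becomes 8 − 45b. Evaluate it at both confidence limits of b and include sampling error. If the range covers zero, say that better survival has not been shown.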